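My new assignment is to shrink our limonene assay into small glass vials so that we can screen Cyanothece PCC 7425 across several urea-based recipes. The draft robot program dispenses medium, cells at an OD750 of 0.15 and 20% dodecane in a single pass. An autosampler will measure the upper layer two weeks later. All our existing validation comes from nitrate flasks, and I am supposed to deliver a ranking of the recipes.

I need to split the program so that dodecane can go in on a second pass, around 72 hours later. At this starting density, the strain handles solvent well on nitrate and poorly on urea. One pass would be convenient, but I might end up ranking recipes by how well cells endure the overlay. Three uncollected days from a faint suspension should cost less than handicapping the whole fortnight.

Tolerance could differ among recipes, so each gets nine vials: three dosed on the first pass, three on the second and three left bare. I'll include nitrate references with the same total nitrogen. Dividing growth in dosed vials by growth in their bare partners will isolate the solvent's effect.

For the ranking, I'll use total captured limonene over aqueous volume at each recipe's better timing. Normalizing to OD could flatter a stunted vial.

I can't assume three days is optimal in this format, since evidence is sparse and the mechanism is unknown. If second-pass vials still lag, I'll try more cells or a later pass.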